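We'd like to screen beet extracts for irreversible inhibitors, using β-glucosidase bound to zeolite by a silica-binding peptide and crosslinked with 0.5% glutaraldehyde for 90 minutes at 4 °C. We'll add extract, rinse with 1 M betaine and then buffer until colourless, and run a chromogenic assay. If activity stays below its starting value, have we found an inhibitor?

Pigment interference would be the first worry, but you rinse the colour away.

Those rinses also pass over a reversibly attached layer, and material washed off is easily scored as material disabled. Cultured gut crypts, for example, detach in magnesium-free washes, probably for want of magnesium-dependent adhesion, and their hormone signal falls.

Here betaine releases the peptide, carrying off any enzyme that isn't crosslinked in place. Even a harmless extract would look like a hit.

You can't claim an inhibitor yet. Brief, cold crosslinking can require about 10% glutaraldehyde, and at 0.5% you should expect to lose about half the activity to elution. Use 40 µL of 25% stock plus 60 µL of buffer per 5 mg of zeolite. Check that three five-minute betaine rinses release no activity, although they do from uncrosslinked particles. Then compare each extract with an identically rinsed, extract-free sample.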